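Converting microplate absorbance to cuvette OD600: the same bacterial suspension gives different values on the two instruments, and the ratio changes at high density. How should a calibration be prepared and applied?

Build a calibration curve from a dilution series read on both instruments. A single factor works only at low density, where it accounts for path length and optics. At higher density, multiple scattering makes each instrument under-read by a different amount.

Concentrate a culture of your organism to slightly above the highest density you expect, and prepare 10 to 12 dilutions in the same medium. Read them promptly in triplicate wells, using your usual plate, volume (typically 200 µL), lid and settings. Mix just before reading and remove bubbles. Read the same suspensions in the cuvette, diluting any above about 0.4 and multiplying back. Subtract each instrument's own medium blank.

Plot corrected cuvette OD against plate absorbance. Use a straight line if the residuals show no trend, or a quadratic or cubic through the origin if it bends, then check the fit with an independent culture.

To apply it, subtract the blank and convert each reading before calculating growth rates. Don't extrapolate, and dilute samples where the plate response flattens. Keep automatic path length correction off, since scattering interferes with it, and recalibrate if the instrument, plate, volume or cell shape changes.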